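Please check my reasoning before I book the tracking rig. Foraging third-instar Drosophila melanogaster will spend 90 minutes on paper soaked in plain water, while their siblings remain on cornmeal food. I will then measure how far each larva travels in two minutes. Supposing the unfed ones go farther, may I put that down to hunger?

Yes, you may. That reading becomes doubtful when larvae are deprived on 20% sucrose, which makes them thirsty too. Yours will sit on plain water, so they will drink normally and carry no sugar load. Larvae starved this way crawl faster and slow down again when refed.

Draw both groups from the same culture, keep the paper wet for the full 90 minutes, and rinse and transfer them all alike. Alternate fed and starved recordings through the session. Book the rig, and interpret the extra distance as a response to hunger.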